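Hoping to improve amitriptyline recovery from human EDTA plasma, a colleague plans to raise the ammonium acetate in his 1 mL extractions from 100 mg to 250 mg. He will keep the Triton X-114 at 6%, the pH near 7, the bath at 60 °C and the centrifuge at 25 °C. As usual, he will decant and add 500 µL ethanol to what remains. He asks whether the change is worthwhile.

That 250 mg makes 25% (w/v), within the range where the surfactant-rich phase can settle between two aqueous layers. Decanting would then leave the lower one to dilute an extract of only about 100 µL. His present 10% gives two layers and pours off properly.

Salt also offers little here. Average antidepressant recovery rises about a tenth at 20%, and at 30% drops below what he gets now. Going to about pH 10 with his existing salt gains roughly a third.

If he still needs 25%, he should inspect a spiked tube before pouring. If it shows two layers with the viscous one below, he can decant. If it shows three, he should decant, try removing the lowest by microsyringe, and compare retained volume, recovery and matrix effect with decant-only and 10% tubes. If withdrawal beats both, he can adopt it, and otherwise he should return to 10%.

For the next run, he should keep the 100 mg and include 400 µL of 25% ammonia within the 1 mL mixture.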